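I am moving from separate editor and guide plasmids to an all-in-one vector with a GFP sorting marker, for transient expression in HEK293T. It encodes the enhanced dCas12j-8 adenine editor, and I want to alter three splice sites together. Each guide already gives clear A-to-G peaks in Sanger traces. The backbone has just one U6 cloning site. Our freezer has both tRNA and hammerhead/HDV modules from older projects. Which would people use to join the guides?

Start with neither. Clone your three working spacers in a row, each preceded by its usual direct repeat, and put the terminator after the third.

People reach for those modules because inactivating RuvC stops Cas12j from processing pre-crRNA in vitro. That turns out to be a poor predictor of editing in HEK293T. Both adenine and cytosine editors made from enhanced Cas12j-8 can use three-spacer arrays at around single-guide efficiency, and a trailing HDV ribozyme does not seem essential. How the cells end up with working guides is unresolved. Sharing a backbone with the editor does not change the guide transcript, and your insert will be only about 175 bases.

There is little evidence across different targets, so verify yours. Compare the array vector with each single-guide version and with an equal blend of those three, using the same backbone, DNA amount and sorting gate. Quantify the same adenine in replicates, by amplicon sequencing if the traces are too close to call. If the array keeps up with the blend, you are done. Otherwise, try shuffling spacers or adding a final repeat or ribozyme, leaving internal modules for last.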